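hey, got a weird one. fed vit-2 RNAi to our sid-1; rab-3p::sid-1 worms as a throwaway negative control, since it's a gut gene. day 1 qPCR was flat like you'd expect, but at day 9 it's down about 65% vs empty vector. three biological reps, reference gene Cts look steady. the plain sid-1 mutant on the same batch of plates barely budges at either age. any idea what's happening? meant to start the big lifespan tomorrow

My best bet is that the knockdown is real and your strain's gut becomes RNAi sensitive with age. rab-3 transgenes can be neuronal in young worms but express in the intestine from about day 5 of adulthood, which fits your timing, though onset may vary by construct. The flat sid-1 mutant points to the transgene and argues against a plate problem. If the construct has the unc-54 3' UTR, that is a known source of posterior gut expression. I'd hold the big lifespan if its point is to claim neuron specificity, since gut knockdown could span most of the assay.

The other candidate is an indirect drop. vit-2 changes a lot with age and reproductive state, so a difference in health or egg laying between your vit-2 and empty vector worms could move it. Run your existing cDNA for vit-6, which is divergent enough that it should escape direct silencing. If it falls too, suspect physiology, and if it holds, suspect gut RNAi. Also check that your primers sit outside the RNAi insert, so the dsRNA can't distort the measurement.

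The cleanest test is to cross in an intestinal GFP, feed gfp RNAi and image at days 1, 5 and 9, alongside the reporter in sid-1 and wild-type backgrounds. Include age-matched worms without GFP, since old guts autofluoresce. For something you can start tomorrow, feed a gut-specific clone such as act-5 to all three backgrounds, both from L1 and from adulthood. Sickness in your strain but not sid-1 supports a leak, though healthy larvae won't exclude a late one. Starting vit-2 RNAi at day 7 and measuring at day 9 would help separate age from slow buildup of silencing.

If it leaks, try an independent neuronal line, such as the unc-119p::sid-1 strain TU3401, and give it the same day 9 test. For a firm tissue claim, use neuronal auxin-inducible degradation or a neuron-specific knockout, checking those drivers in old worms too. If tomorrow's run is just a screen, go ahead with a plain sid-1 arm, though it can't reveal a leak from the transgene. Treat hits as neuronal, intestinal or both until you've retested them in a gut-specific strain such as rde-1; nhx-2p::rde-1. A similar effect there means the leak could explain the hit, while no effect despite verified knockdown favors neurons.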